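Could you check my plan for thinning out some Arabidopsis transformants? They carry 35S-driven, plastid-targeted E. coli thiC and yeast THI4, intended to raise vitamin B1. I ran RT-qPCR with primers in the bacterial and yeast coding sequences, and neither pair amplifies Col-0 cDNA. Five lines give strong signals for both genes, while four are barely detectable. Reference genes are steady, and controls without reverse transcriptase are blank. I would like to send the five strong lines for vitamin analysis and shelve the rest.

Your plan is sound. Expression screens mislead when a plant carries extra copies of its own THIC and THI1 and the primers count native and introduced transcripts together. In such Arabidopsis lines, both totals can look normal while free thiamin rises more than tenfold, apparently because the native copies are turned down, including THI1, which has no riboswitch. Those lines need transgene-specific assays.

Your genes come from a bacterium and a yeast, and your primers detect nothing in Col-0. Your assays are therefore already specific, and a fall in native transcript cannot hide anything. The four faint lines really are poor expressers.

Rank the lines as usual. Calculate ΔCt as target Ct minus reference Ct, subtract the ΔCt of one reliably detected line to get ΔΔCt, and report 2^(−ΔΔCt), provided amplification efficiencies are near 100%. Shelve the faint four. Submit the other five alongside Col-0 grown and harvested with them, and request separate values for free thiamin, thiamin monophosphate, and thiamin pyrophosphate to learn whether expression has yielded more vitamin.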